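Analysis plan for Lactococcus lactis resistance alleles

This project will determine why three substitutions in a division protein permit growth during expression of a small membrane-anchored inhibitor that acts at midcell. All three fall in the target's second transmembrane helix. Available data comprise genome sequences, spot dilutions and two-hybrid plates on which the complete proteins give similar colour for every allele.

We will first image fluorescent inhibitor in wild type and native-locus mutants, because recruitment can disappear without changing full-length two-hybrid colour. The primary outcome is the fraction of independently marked division rings containing inhibitor, interpreted only where the fusion is intact and similarly abundant. We will then repeat the two-hybrid with a stable segment sufficient for localization, if one exists, alongside complete inhibitor. Lost localization and reduced segment binding, with normal inhibitor-free cell length, will support impaired recruitment. We will pursue activation or tolerance if recruitment persists or cells are short.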